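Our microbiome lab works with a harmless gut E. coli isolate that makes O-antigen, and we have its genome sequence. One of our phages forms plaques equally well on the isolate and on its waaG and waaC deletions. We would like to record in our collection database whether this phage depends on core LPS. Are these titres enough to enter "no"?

Enter "undetermined" for now. Cutting back the core also sheds O-antigen, and a newly accessible protein could support infection even if the intact isolate can only be infected through a core sugar.

You need a side-branch mutant that stays smooth. In Salmonella Typhimurium that is ΔwaaB, but E. coli cores vary, so identify your core type from the genome and choose a corresponding branch transferase. The evidence comes from one Salmonella phage, and your deletion may behave differently. Use silver staining to establish that its O-antigen ladder is undiminished.

Complement that mutant and construct ΔwaaL. Divide the branch mutant's titre by the isolate's, and each truncation's titre by that on ΔwaaL. Quantify attachment even where plaques look normal: incubate 0.01 phage per cell for an initial 20 minutes, spin, and take 1 − (supernatant titre / cell-free control titre).

Enter "yes" if the smooth mutant is resistant and its complement is sensitive. If the mutant remains sensitive, record only that branch as dispensable. If no branch deletion preserves the ladder, leave the entry undetermined.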